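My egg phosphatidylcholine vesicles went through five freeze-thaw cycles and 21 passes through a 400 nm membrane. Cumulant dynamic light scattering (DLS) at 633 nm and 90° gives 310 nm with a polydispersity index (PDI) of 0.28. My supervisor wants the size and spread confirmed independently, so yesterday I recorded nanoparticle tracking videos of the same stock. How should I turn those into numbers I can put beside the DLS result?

Your videos follow vesicles one at a time, giving a number distribution, while DLS pools scattered light and favours bright particles. Even so, leave the tracking distribution weighted by number.

With your optics, the thin-shell intensity weight peaks around 225 nm and vanishes around 350 nm, well inside your likely size range. That probably explains why conversion tends to put the relative variance some 40% under the PDI, flattering a broad stock.

Fit the tracks by iterative maximum likelihood, beginning with equal bin probabilities. Finish once chi-squared between the measured and modelled histograms of mean squared displacement shifts by less than 1%. From the number fractions pᵢ and diameters dᵢ, calculate the mean m = Σpᵢdᵢ and relative variance RV = Σpᵢ(dᵢ − m)²/m².

Put RV beside your 0.28, allowing about 0.05 either way, occasionally 0.08. Put m beside 310 nm. At such a high PDI, it may be 25–40% smaller, and conversion will not close that gap. Repeat on replicates and state each weighting. Agreement supports calling the stock polydisperse, though it cannot establish the true width.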